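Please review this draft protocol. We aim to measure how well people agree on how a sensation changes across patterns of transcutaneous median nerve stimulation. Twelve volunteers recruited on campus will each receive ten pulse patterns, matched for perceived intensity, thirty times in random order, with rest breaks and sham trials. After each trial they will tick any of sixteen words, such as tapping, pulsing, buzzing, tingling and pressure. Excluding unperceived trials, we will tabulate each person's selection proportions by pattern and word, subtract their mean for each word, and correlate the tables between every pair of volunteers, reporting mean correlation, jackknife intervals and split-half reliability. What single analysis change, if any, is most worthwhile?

We start with what makes the correlation large: two people must raise and lower their use of the same words for the same patterns. A low value could mean that their sensations change differently, that their responses are noisy, or that they describe the same change with different words.

We have noise reasonably covered. Thirty trials give a standard error of at most about 0.09 per proportion, somewhat more after exclusions, and split-half reliability shows how much that limits agreement. Intensity matching reduces the chance that agreement merely reflects strength, while randomization and rests keep adaptation from tracking pattern. The 66 pairs share volunteers, but jackknifing by volunteer handles that dependence.

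Now we imagine two people who feel exactly the same transition as pulse rate rises. One moves from ticking tapping to buzzing, and the other from pulsing to tingling. Subtracting each word's mean removes their overall preference for it, but leaves their changes in different columns. Wherever one table varies, the other is zero, so we get a correlation of zero despite identical sensations and excellent split-half reliability. With sixteen overlapping words and no stated training in their use, milder versions of this are likely.

We could merge synonyms, but that would impose our own view of which words are equivalent. Instead, we can calculate, within each person, the distance between the word profiles for every pair of patterns. Ten patterns give 45 distances, and our two imagined volunteers now match perfectly. This measures agreement on which patterns feel different and by how much, although it cannot establish that the felt qualities are identical.

The substantial risk is that we mistake vocabulary differences for perceptual disagreement. We should therefore make the correlation between volunteers' pattern-distance matrices the primary analysis, keeping the original correlation as a secondary measure of shared wording.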